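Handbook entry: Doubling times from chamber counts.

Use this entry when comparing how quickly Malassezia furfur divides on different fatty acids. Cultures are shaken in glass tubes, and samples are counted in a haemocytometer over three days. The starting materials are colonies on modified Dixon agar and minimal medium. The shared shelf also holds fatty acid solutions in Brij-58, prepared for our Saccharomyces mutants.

Counts rise only if the carrier permits growth, and starved M. furfur does not multiply in Brij-58, even with oleic or palmitic acid.

1. Replace the shared solutions with 10 mM acid in 10% Tergitol NP-40, warmed and filtered. This matters most, because both acids support efficient growth in Tergitol. Nonidet P-40 is another product.
2. Pick colonies into water, since Tween supplies fatty acids.
3. Shake about 5 million cells per ml in unsupplemented minimal medium for three days at 33°C. Otherwise, leftover lipid may mimic weak growth on the supplement.
4. Mix 0.5 ml cells, 0.5 ml rewarmed stock and 4 ml medium to obtain 1 mM acid in 1% Tergitol.
5. Include a tube with Tergitol alone, which should show no increase, and a Dixon tube to confirm viability.
6. Shake at 33°C and count during exponential growth. Doubling time equals elapsed time divided by log2(final count/initial count).
7. Try new isolates in both carriers, with and without palmitic acid, because only one M. furfur strain underlies this advice.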